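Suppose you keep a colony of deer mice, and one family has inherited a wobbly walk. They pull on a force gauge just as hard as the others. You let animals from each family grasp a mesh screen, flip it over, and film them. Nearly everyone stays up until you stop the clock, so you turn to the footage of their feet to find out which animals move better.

You'll be tempted to mark down anyone hanging by just the front paws. But who can afford to do that? Probably your best climber. An unsteady animal tends to keep its back feet planted and halt for a couple of seconds, so your ranking could come out backwards.

Hide the family labels, count those hindlimb releases as possible signs of skill, and time the halts as signs of difficulty. List outright falls separately. We're extrapolating from sparse laboratory mouse evidence, so confirm within each family that frequent releasers also cross a beam more cleanly.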